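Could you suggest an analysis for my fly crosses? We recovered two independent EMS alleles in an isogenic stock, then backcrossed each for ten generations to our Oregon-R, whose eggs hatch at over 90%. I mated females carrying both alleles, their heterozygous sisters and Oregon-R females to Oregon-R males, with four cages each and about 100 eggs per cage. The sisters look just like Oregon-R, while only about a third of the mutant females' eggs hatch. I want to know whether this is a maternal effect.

Eggs lost to a mother's genetic background and eggs lost to her mutation count alike on a plate. When mutants share the background of a poorly hatching inbred parent, you therefore need to stage timed embryos, locate the background arrest, and test with and without it. Your alleles have spent ten generations being moved into a fertile stock, and that stock and the sisters both hatch well. An ordinary comparison of hatching is appropriate.

1. For each cage, calculate one minus the fraction still unhatched after 48 hours at 25°C, and plot all twelve values.
2. Fit a binomial regression on maternal genotype, allowing for extra variation between cages.
3. Report the mutant's difference from each control, with confidence intervals.

If the drop is consistent across cages, call it a partial maternal effect. Every embryo received a wild-type paternal copy, and combining independent alleles complements unrelated recessive hits that survived backcrossing. You can leave nuclear staining until you want to learn what the gene does.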